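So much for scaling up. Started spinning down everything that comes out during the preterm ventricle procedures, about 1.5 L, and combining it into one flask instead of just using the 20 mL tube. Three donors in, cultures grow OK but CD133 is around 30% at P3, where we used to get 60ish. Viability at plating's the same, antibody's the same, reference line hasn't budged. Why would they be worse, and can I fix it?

Pooling has most likely changed your starting population. Assuming the 20 mL tube was the first draw, it held undiluted CSF, which tends to give much more CD133-rich cultures than irrigation washout. The reason isn't settled, but cells shed from the damaged germinal zone may collect in the standing CSF and leave with that first draw. The remaining 1.5 L then adds mostly other cells, and expansion in stem cell medium doesn't erase the difference. Your steady reference line makes staining an unlikely culprit, though three donors can't exclude donor variation.

I'd go back to plating the first 20 mL on its own, exactly as before, and treat the washout as a separate, bonus culture. Ask theatre to draw and label that tube before irrigation starts.

Two other things could be contributing:

- One flask now receives far more blood and cells, bringing haem toxicity and earlier crowding. Lyse the washout pellet in ammonium chloride for five minutes, wash twice, spread it across more flasks at your old density, and change the medium the next day.
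- Spinning 1.5 L leaves cells in irrigation fluid for longer, and viability at plating can miss delayed damage. Process the small tube first, keep the rest cool, and resuspend each pellet in medium straight away.

To tell these apart, split the next two or three donors into first draw alone, washout handled as now, and washout processed promptly, cleaned up and plated at the old density. Compare CD133 at P1 and P3 at similar confluence. If only the first draw returns to about 60%, as I'd expect, it's the source. If the cleaned washout recovers too, it's handling. If everything stays low, look at gestational age and time since the bleed.

Your three existing cultures may well be rescuable, though passaging alone is unlikely to do it. Freeze some now, check SOX2 and nestin, then bead-sort for CD133 and retest two passages later to see whether the enrichment holds. For more cells, expanding the first draw for another passage or two is the safer route, as its CD133 fraction generally holds to about P7.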